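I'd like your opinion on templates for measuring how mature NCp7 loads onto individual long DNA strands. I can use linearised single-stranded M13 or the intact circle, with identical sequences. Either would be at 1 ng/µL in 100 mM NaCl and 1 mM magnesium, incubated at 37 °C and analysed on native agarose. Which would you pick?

Sequence preference is what people generally ask about, but it can't distinguish two templates with the same sequence. What counts is that you're adding a cross-bridging agent to a flexible thread. Contacts within one thread make a small object that may move quickly, while contacts between threads make large ones that barely move.

For NCp7, linear DNA is known to tip the balance towards aggregates. Its dramatic smear could persuade you that it loads better, when you would really be watching many molecules clump.

Pick the circle, and expect bound DNA to run in front of free DNA. At your dilution, with magnesium, NCp7 condenses circles one by one, and fusion follows as a separate, slower event. Hold the incubation to 30 minutes and titrate through 0.3–0.4 µM protein, about one per 8–10 nucleotides. On a 25 cm, 1% gel, measure the band's lead over a protein-free control, and leave lanes with trailing smears out of your single-particle analysis.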